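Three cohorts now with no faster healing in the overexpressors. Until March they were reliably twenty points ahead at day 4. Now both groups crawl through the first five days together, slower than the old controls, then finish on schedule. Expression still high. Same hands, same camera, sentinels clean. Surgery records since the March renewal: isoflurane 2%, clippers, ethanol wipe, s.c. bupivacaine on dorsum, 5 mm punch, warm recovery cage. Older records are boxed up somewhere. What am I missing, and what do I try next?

My best bet is the bupivacaine, which may have been added at the March renewal. Injected at the wound site, it can slow early closure for days and erase a real genotype difference, even though both groups get it and finish on schedule. It may dampen early inflammatory signals, so your gene need not act through nerves. The effect varies between labs, so test it in yours. Ask your vet or ethics office for the previous protocol, which is quicker than opening boxes.

Then, with approval, run both genotypes with bupivacaine or an equal volume of saline, giving everyone the same buprenorphine for pain, since it too may influence closure. Avoid substituting lidocaine or an NSAID, as either can affect healing. Randomise by mouse, start with about six to eight littermates per group (checked against your old variance), and measure blind daily through day 7, with day 4 as the endpoint. Test the genotype by treatment interaction.

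If the controls speed up and the lead returns only with saline, you have your cause. Until then, report those three cohorts as showing no difference under bupivacaine, which may mask one. If both treatments stay slow, try omitting the injection, since fluid under the wound could itself interfere.

Failing that, look for other March changes, especially medicated gel or water, room temperature and diet, and check age and hair cycle stage at wounding. Genetic drift is less likely because your controls slowed at the same time.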